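Bright rings with dark centers are what some antibodies show in huntingtin clumps. I would have called them hollow, but another antibody fills them in. The first one's site is probably harder to reach in the core, though nobody knows why.

I also read that lipid-anchored proteins, once aggregated, partly fail to enter the detergent layer that identifies them. The anchor is probably buried, and unfolding restores the behavior. Both methods seem to measure exposure as much as presence.

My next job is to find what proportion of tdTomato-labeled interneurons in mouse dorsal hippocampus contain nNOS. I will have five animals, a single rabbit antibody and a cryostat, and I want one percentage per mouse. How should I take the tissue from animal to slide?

I too will depend on one site staying exposed, and will undercount if it doesn't. My epitope is the counterpart of the anchor, with fixative in place of aggregation. Habit would have me use 4% paraformaldehyde, which probably masks nNOS and can halve the count, making the reporter look unfaithful.

Rather than unmask afterwards, I'll fix lightly from the start, in 1% paraformaldehyde with no 4% perfusion. Shortening alone isn't known to work. I'll pilot one, two and four hours of cold immersion against 4% tissue, wash promptly, cryoprotect and cut at 50 µm. Pyramidal cells should stain, so they won't be my negative control. Cells positive only in their processes will make my somatic percentage a minimum.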